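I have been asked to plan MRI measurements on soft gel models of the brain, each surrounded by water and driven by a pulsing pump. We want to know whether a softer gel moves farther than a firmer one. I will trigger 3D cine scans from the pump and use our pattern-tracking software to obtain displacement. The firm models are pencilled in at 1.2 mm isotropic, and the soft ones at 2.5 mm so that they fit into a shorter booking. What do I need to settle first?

Motion smaller than a voxel is inferred from changes in image intensity, so the size of the voxel can alter the number I get. In this schedule, voxel size changes along with the gel, and I could not tell their effects apart.

My first instinct is that 2.5 mm voxels would blur away some movement, making any excess in the soft gel more convincing. I can't rely on that. In cardiac-gated human brain cine, acquired with balanced steady-state free precession at 3T, 3D q-aMRI gives visually consistent motion from 1.2 to 1.8 mm and larger displacements with coarser voxels. Matching the matrix and physical smoothing doesn't remove the increase. It isn't established that a gel in water behaves the same way, so I need a check on our own setup.

First, I will choose one representative model and leave its position and pump settings unchanged for a whole session.

Second, I will acquire four scans in the order 1.2, 2.5, 1.2 and 2.5 mm. This gives me a repeat at each size.

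Third, I will pad all four volumes to a common matrix and smooth them over the same distance in millimetres, keeping the other settings fixed.

Fourth, I will mark the same physical regions in each scan and extract their displacements in millimetres, since a displacement in voxels means something different at each size.

Fifth, I will compare the gap between resolutions with the gap between repeats, region by region. If the first is clearly larger, voxel size is affecting my measurement.

The size of the increase isn't established even for brains, so I have no correction factor to borrow. My working plan is to request a longer booking, image both gels at 1.2 mm with identical processing, and report apparent displacement. The 2.5 mm scans will stay out of the comparison between gels.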